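When you fuse a cytokine to its receptor so that engineered cells support themselves, soluble potency can rank the fusions backwards. In cultured mouse regulatory T cells, a weak orthogonal IL-2 tethered to its matching receptor sustains STAT5 signaling, survival and proliferation without added cytokine. On the same linker, a variant roughly 90-fold more potent in solution signals inconsistently and leaves gene expression close to that of starved cells. Choosing the most potent ligand would miss the working construct.

The cause is unknown. The potent ligand might engage its receptor soon after synthesis and trigger degradation, or its mutations might impair the fusion's folding or geometry regardless of affinity.

Include selective ligands that seem too weak as soluble proteins, and cross each with several linkers, because the best linker differs between ligand–receptor pairs. Linkers of 15–26 residues are a workable screening range for termini about 41 Å apart. The weak variant signals well on 26-residue CD25-derived linkers but only mildly on glycine-serine ones. Wild-type IL-2 fused to its native receptor signals on glycine-serine linkers and not on CD25-derived ones.

Withdraw cytokine and compare the fusions with receptor-only, starved and cytokine-fed controls. Measure phospho-STAT5 early and later; 15–18 hours and day three after transduction work. Don't select on one positive reading, since the potent fusion raises day-three phospho-STAT5 yet supports cells poorly. Instead, keep transduced and untransduced cells together, and divide the reporter-positive fraction on day five of withdrawal by that on day one. Confirm support with Bcl-2 staining and dye dilution.

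Measure phospho-STAT5 in the untransduced neighbors too, because some potent and wild-type fusions activate them. Enrichment is relative, so its absence can mean either a poor fusion or one that also feeds the neighbors. If neither population signals, check the fusion protein itself, since a reporter doesn't establish its abundance.

Check that the winner still responds to native cytokines. Restrict it to the intended lineage, since the working fusion makes autoreactive conventional T cells more damaging in mice. Foxp3 knock-in is a workable restriction in cultured mouse cells, but human FOXP3 is not confined to regulatory cells.

The reversal rests on one ligand pair, so it doesn't establish that weaker usually wins. It doesn't apply to soluble dosing. The weak fusion improves regulatory T cell persistence and diabetes prevention in mice, but the ranking in vivo, in human cells or for other cytokines is open. Screen weak and potent ligands on the same set of linkers in your own system, and keep whichever fusion best sustains the cells without activating their neighbors.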